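Something that matters only alongside a second influence will look irrelevant whenever we leave that influence out. Take a drug that blocks fatty acid desaturation in the fungus Cryptococcus. In room air it can appear inactive, while at tissue levels of carbon dioxide it inhibits growth, possibly because the membrane changes. The negative result was true only of air.

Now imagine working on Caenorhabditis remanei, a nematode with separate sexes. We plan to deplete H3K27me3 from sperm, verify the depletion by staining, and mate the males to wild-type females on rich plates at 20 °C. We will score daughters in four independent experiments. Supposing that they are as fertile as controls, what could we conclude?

Notice that four experiments still sample only one untroubled setting. Where nothing else is compromised, a contribution may leave no trace when removed. Our healthy mothers could be the room air, and announcing that the mark has no role would risk discarding a real effect. We could say only that no need was detected with those mothers at that temperature.

In C. elegans, sterility from unmarked sperm reportedly requires mothers both heterozygous for mes-3 and feminized by temperature-sensitive fem-2. That requirement is thinly documented and unexplained, so for remanei it is just a suspicion. Unlike tissue carbon dioxide, moreover, this challenge is artificial and cannot prove a wild-type need.

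To check, run the elegans cross as a reference, feminizing mothers at 24 °C and rearing offspring at 15 °C. Expect most to be sterile even with a good mes-3 copy. Then try comparably sensitized remanei mothers, varying temperature separately, before proposing that embryos compensate with their own genes.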